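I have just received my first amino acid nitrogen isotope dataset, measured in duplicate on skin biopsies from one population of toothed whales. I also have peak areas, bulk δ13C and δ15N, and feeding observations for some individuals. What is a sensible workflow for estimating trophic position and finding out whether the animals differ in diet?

**Best answer:** Use proline and phenylalanine, provided they pass a test on your known feeders. The familiar equation, TP = 1 + (Glu − Phe − 3.4)/7.6, can put killer whales about two levels too low. That gap widens less per step than assumed, partly because phenylalanine seems to become enriched too.

1. Find the peak size below which your duplicates diverge, and discard anything smaller.
2. For animals with documented diets, calculate **TP = 1 + (Pro − Phe − 3.1)/4.5**. Compare this with one plus the diet-weighted mean TP of their prey, and extend it to the others only if it agrees reasonably. This step matters most. The formula is plausible for Norwegian killer whale skin, but it lacks support from controlled whale feeding trials, performs unevenly across labs and can misrank species.
3. Calculate SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where sPro and sPhe are your analytical standard deviations. Expect about 1.5 levels at TP 4. Compare animals only within one population and tissue, where much of that error is shared.
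4. Keep the same divisor for everyone when individual diets are unknown. Rerun with 5.5 purely as a sensitivity test, because that value was fitted to fish-eaters afterwards.
5. Before attributing high phenylalanine to another feeding area, regress Phe + Lys against bulk δ13C and δ15N. Strong relationships suggest different baselines. Weak ones among whales sharing waters favor trophic enrichment.
6. Look for subtler differences by clustering untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values, with Euclidean distance and complete linkage. Label the clusters from your known feeders, and expect some misassignments. TP and Glu − Phe can both miss occasional mammal-eating, and threonine is unreliable in skin.

Report the positions as estimates. Skin records only recent months, so seasonal prey may leave no trace.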